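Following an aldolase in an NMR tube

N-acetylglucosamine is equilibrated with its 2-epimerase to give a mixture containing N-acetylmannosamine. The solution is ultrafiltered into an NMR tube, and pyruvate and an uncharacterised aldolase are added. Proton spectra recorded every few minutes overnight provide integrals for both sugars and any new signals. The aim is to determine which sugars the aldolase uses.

Most people would fit each decaying integral and treat its rate as evidence of acceptance. Consider, though, how the decay arises if only sugar A reacts and some epimerase E survives filtration. Below saturation, the other sugar, B, obeys

d[B]/dt = k′[A] − k[B],

where k = (kcat/Km)[E] and k′ describes the reverse conversion.

At equilibrium the terms cancel, so filtrate alone looks inactive. Once the aldolase holds A near zero, B decays with a half-life approaching 0.69/k. An illustrative 1 nM epimerase at 100,000 per molar per second gives about two hours. Thus B vanishes overnight without being a substrate, while only A's product forms.

The equation also supplies the test. Add fresh N-acetylglucosamine to filtrate without aldolase, so that the terms no longer cancel, and record overnight. If epimerisation appears, remove the activity another way and retest. Carryover is documented only indirectly, in one system, so this check is necessary to know your own case.

Then identify the product resonances, including those in early spectra, and assay each pure sugar separately. Assign acceptance only where product matches loss and interconversion is absent.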